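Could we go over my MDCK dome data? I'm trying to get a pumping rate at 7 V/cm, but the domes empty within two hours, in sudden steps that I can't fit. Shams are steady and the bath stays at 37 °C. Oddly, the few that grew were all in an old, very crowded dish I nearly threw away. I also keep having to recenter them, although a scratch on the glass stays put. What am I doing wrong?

Your technique is probably fine, but I think the field is making your monolayer crawl. MDCK sheets electrotax strongly at 7 V/cm, and domes that move while the scratch stays put point to cell migration. That probably strains the rim and junctions, so domes that the field would otherwise inflate leak and reseal in steps. Very crowded sheets move less, which would explain why domes in the old dish grew, though tighter junctions could also contribute. Fitting the steps won't give a pumping rate.

Check your existing movies first. Align them to the scratch or correct with the logged stage positions, then track the domes and nearby flat cells. Movement along the field axis that starts before the first drop would support this. Then reverse the polarity in one run, leaving any flow unchanged, and see whether the drift reverses within about an hour. If stationary domes also empty, they may be rupturing from faster filling, in which case they should swell before each drop and a weaker field should help.

For the next attempt, stall migration with the PI3K inhibitor LY294002. Titrate around 25 µM on flat sheets at 7 V/cm, aiming for no drift, since 50 µM can send them the other way. Remove any silicone stencil, which absorbs the drug, preincubate for an hour and keep it in the perfusate. Run field and sham with and without it.

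The drug may itself affect pumping, so as a cross-check, reproduce that crowded dish deliberately, using its age and feeding history, or seed about twice as densely and wait several extra days. Compare 2, 4 and 7 V/cm with equally crowded shams. If the sheet still travels, confine it to adhesive islands a few hundred micrometers wide.

Take stacks every two to three minutes, starting 30 to 60 minutes before the field. Stalling can be patchy, so fit only the smooth stretches while a dome's surrounding cells move no more than in shams. Divide the volume slope by its curved surface area, and compare with its own baseline. Report that as net fluid flux under that treatment, since some steady leak remains, and count collapses and migrating domes separately.

If you can't get enough quiet stretches, MDCK cysts in gel stay put and are easier to measure, although they report secretion into the lumen whereas domes report absorption.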